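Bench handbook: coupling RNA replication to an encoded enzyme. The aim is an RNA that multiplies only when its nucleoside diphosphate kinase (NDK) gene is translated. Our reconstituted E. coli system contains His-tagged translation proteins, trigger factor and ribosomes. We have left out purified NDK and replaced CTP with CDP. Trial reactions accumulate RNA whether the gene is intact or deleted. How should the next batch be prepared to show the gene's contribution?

1. Leave out trigger factor too. Translation does not require it, and it can retain high host NDK activity despite stringent repurification.

2. Pass every remaining tagged protein through two affinity columns, starting with high-salt, nonionic detergent washes. A 0.1% impurity in a micromolar component supplies nanomolar NDK, so omitting the purified enzyme is insufficient.

3. Clean the ribosomes, which can also carry NDK. Dilute twentyfold in 20 mM HEPES-KOH (pH 7.6), 6 mM magnesium acetate and 7 mM 2-mercaptoethanol, supplemented with 0.33 M KCl, 1% Triton X-100 and 1 mM dithiothreitol. Pellet at 150,000 g for two hours at 4°C. Rinse and dissolve in the unsupplemented buffer plus 30 mM KCl, then repeat. Remove residual wash with three tenfold dilutions and concentrations on a 30 kDa filter.

4. Assay components and the finished mixture for ATP formation from ADP and CTP, since this procedure rests on one laboratory's preparations. Include controls without CTP to reveal myokinase.

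5. Confirm that NDK mRNA stimulates replication. Expect lower translation yield, and save some original mixture for expression gels.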